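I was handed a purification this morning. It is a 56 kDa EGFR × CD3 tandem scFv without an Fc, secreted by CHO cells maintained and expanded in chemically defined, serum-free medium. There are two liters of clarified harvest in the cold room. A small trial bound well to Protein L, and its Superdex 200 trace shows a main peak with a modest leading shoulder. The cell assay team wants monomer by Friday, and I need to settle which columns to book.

My first thought is capture followed by size exclusion, but I should recall when that pair falls short. With bovine plasma or serum in the starting material, a Protein L eluate can contain bovine IgG, albumin bound to product, and a kappa-chain species near 50 kDa that travels with monomer. In that case I would measure the IgG and consider letting the Fc-free product flow through Protein G.

All three contaminants come from bovine blood, though, and these cells were maintained and expanded without serum in a defined medium. Protein G would have nothing to remove, and the extra handling would cost time and product. I will book the usual two columns.

1. I will filter the harvest and load it straight onto Protein L equilibrated in PBS. Dilute supernatant needs no precipitation. I will save the flow-through until I know that capture worked.
2. I will wash until the absorbance returns to baseline, then elute with acid into tubes containing neutralizing buffer, so that the protein spends little time at low pH.
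3. I will exchange the eluate into PBS at pH 7.2 and concentrate it gently to a suitable injection volume.
4. I will run Superdex 200 to separate aggregates, dimer and monomer. The leading shoulder is probably dimer, so I will collect small fractions across it.
5. I will check the fractions on reduced and nonreduced gels, as I would for any preparation, looking for intact product near 56 kDa and for clipped forms or host proteins. A blot will confirm identity.
6. I will pool the clean monomer fractions without the shoulder, measure the concentration and record the yield.

If the gels look as expected, the pool can go to the assay team on Friday with its trace and gel images.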